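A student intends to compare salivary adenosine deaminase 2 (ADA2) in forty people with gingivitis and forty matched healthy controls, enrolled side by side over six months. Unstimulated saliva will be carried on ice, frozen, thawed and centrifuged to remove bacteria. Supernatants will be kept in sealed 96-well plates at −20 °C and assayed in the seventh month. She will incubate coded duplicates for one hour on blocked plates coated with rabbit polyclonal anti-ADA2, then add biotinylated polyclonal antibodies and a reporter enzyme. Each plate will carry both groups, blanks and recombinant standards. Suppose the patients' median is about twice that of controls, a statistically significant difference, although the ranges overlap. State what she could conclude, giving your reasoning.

Let's draw the timeline first. The oldest samples spend about six months at −20 °C and the newest only weeks, and saliva contains proteases, so some ADA2 could be lost. But the groups were enrolled side by side, which gives them the same spread of storage times. A shared rate of loss would lower both sets of values and add scatter while largely preserving their ratio. To manufacture a twofold difference, control saliva would have to retain only half as much of its ADA2 as patient saliva. If anything, we'd expect more proteolysis in inflamed mouths, which would shrink the gap. Polyclonal antibodies also tolerate the loss of individual epitopes, and sealing limits evaporation. She can plot concentration against storage time, but storage is an unlikely explanation.

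Now we look at the order of handling. The saliva is frozen before it is spun, so host cells can break and release their ADA2. Inflamed gums shed more leukocytes and leak more crevicular fluid and blood, and all of these could contribute appreciably. That would matter if she claimed increased secretion by the salivary glands. For a comparison of whole saliva, however, this is ADA2 that really was in the sample, recovered in the same way from both groups. With coded samples and both groups on every plate, we also have no reason to expect the assay run to favour one group.

She can therefore conclude that gingivitis is associated with higher immunoreactive ADA2 in saliva prepared this way, with a median about twice that of matched controls. That fits local inflammation, although it doesn't identify the source of the protein or show that it causes disease. The overlapping ranges are compatible with a real group difference, but mean that a single measurement would not classify every individual correctly.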